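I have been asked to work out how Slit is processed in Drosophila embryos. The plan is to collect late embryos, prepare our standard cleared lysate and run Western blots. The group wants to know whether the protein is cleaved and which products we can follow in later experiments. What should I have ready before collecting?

Above all, I need antibodies to both ends. Some embryo extracts hardly ever show Slit-C despite cleavage, so that band alone could give me a false no. Labs disagree on how detectable it is, which means testing our own lysate.

I'll use anti-Slit-N at 1:50,000 and C555.6D at 1:100, looking for Slit-C at about 40 and 80 kDa. Slit-N tells me cleavage happens, though not what share is cleaved. An 80 kDa candidate should almost disappear in amontillado mutants. If I get neither fragment, I'll test detection with a positive control.

If Slit-N is my only fragment, I'll blot a hot-SDS extract of the insoluble pellet. I'll also dissociate about 75 embryos in 500 µL of M3 insect medium with six loose-pestle Dounce strokes, pellet the cells and blot the medium. Any concentrator must have a cutoff well below 40 kDa to retain the fragment. Whichever fraction shows Slit-C becomes part of our routine collection.

If both are blank, collagenase is worth a try. I'll wash cells dissociated the same way in PBS, then treat them in 20 µL of PBS with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. After seven minutes at 4,000 × g, I'll blot the supernatant beside a no-enzyme sample. Some preparations yield a clear band near 40 kDa this way, with no telling what proportion is recovered.

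The enzyme might be releasing matrix-bound Slit-C, but it or a contaminant might be cutting intact Slit. So I'll incubate soluble full-length Slit with and without collagenase alongside. If the enzyme makes the band there too, I won't trust the digest. Otherwise I'll use it for detection.

Should every attempt fail, I'll write "Slit-C undetected under our conditions", claim nothing about degradation or extent, and rest the case for cleavage on Slit-N.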